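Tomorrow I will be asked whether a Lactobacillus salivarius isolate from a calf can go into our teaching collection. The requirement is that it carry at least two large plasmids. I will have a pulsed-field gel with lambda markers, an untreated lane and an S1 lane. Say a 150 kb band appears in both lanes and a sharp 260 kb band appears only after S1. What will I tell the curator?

A band that sits at the same height in both lanes would matter if I had to give an exact total or call a plasmid linear. In this species, a circle can remain in the well until S1 opens it and then run with another plasmid of similar size, so that two look like one. Appearing in both lanes is no proof of linearity either.

The curator, however, needs at least two plasmids, of any shape. That is a minimum, and counting bands is the right way to get one. Anything sharing the 150 kb position could only raise the total, so it could not change my answer. The gel is all I need.

I will count the distinct plasmid bands in the S1 lane, leaving out the well and the chromosomal DNA, and size each against the neighboring lambda markers. The 150 kb band counts once, and the 260 kb band makes two. I will record "at least two large plasmids, of approximately 150 and 260 kb" and tell the curator to accept the isolate.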